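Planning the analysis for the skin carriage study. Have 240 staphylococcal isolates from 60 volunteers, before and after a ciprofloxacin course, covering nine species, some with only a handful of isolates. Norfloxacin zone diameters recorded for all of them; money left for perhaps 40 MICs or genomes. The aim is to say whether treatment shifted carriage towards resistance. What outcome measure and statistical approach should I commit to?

I'd commit to the change in each volunteer's proportion of isolates that screen norfloxacin resistant, pooled across species. The sample size is 60 people, because isolates from the same person aren't independent.

- Define resistance now using the EUCAST norfloxacin 10 µg screen (below 17 mm), checking that your table version covers each species.
- Plot zones by species, blind to visit. S. pettenkoferi normally gives such large zones that resistant isolates can still pass. If you have any, reserve levofloxacin MICs for those passing below roughly 30 mm (an unvalidated trigger), and prespecify a sensitivity analysis counting MICs above 1 mg/L as resistant.
- Report the mean paired change, with a 95% interval from bootstrapping volunteers and a paired permutation test. Volunteers without isolates at one visit should be reported separately.
- As a secondary outcome, analyse zone diameter in a mixed model with visit as a fixed effect and volunteer as a random effect. If zones pile up at 6 mm, compare volunteer medians with a paired rank test instead.
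- Keep species adjustment secondary, since replacement by resistant species is part of the effect. Just describe the rare ones.

If colony picking was consistent but yielded only one or two isolates per visit, carriage of any resistant isolate with an exact McNemar test is a simpler primary outcome. Choose before comparing visits.

I'd spend the remaining money on genomes from up to 20 before and after pairs, randomly chosen among volunteers who gained resistance, to distinguish mutation within a strain from replacement. MICs are better value if many zones sit near the cutoff or pass but are unusually small for their species.

Without untreated controls, describe the result as a shift following treatment.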